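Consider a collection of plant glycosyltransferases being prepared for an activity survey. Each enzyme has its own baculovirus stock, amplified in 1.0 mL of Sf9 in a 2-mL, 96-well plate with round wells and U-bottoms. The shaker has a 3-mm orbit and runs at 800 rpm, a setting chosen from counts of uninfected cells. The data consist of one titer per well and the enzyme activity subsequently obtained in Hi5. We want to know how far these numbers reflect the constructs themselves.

Each activity depends on an expression culture, which depends in turn on an amplification culture. Fair comparison requires cells to remain suspended in both.

Begin with one cell of diameter D. Its weight minus buoyancy is πD³Δρg/6, where Δρ is its excess density over the medium. Viscous drag at velocity v is 3πηDv, where η is viscosity. Equating them gives

v = ΔρgD²/(18η).

If infection increases diameter by a quarter at similar density, v increases by 1.25², or about 1.6. Hi5 cells are also larger than healthy Sf9. A speed selected with uninfected Sf9 has therefore passed only the easiest test, and both the titers and the activities may partly record settling.

Opposing this is the flow driven by orbital acceleration,

a = (2πN/60)² × d/2,

with N in rpm and orbit diameter d in meters. For d = 0.003, speeds of 800, 1,000 and 1,200 rpm give about 1.1, 1.7 and 2.4 g.

The equations do not fix the threshold. Practical experience puts it near 1,200 rpm for these plates at 0.5-1.0 mL, so 800 rpm provides less than half the working acceleration. That experience comes from one laboratory, which makes a local check part of the procedure.

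1. Set 1,200 rpm from cell growth through transfection, amplification and expression, with no reduction after infection.
2. Limit evaporation with a breathable seal, about 70% humidity and incubations of up to four days at 27 °C.
3. Test Hi5 and swollen Sf9 at working volume, bracketing with 1,000 and 1,400 rpm. On stopping, immediately look for sediment and count the upper liquid before and after resuspension. A rise reveals settling.
4. Choose a speed giving clear well bottoms, preserved viability and dry seals.
5. Remake the stocks, repeat expression, and compare with flask controls before ranking enzymes.

For another orbit, equal acceleration is only a starting estimate, because the flow pattern changes too.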